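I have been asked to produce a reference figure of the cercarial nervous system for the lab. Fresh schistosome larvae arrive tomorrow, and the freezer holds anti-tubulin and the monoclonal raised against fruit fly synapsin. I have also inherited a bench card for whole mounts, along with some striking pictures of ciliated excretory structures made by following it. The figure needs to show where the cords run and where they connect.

A rushed figure could show cords ending or missing where I had merely destroyed their labeling. A card written for excretory structures may well call for Proteinase K. Those cilia withstand it, but five minutes at 2 µg/mL often extinguishes tubulin signal in nerves, and synapsin staining also suffers, probably because its epitope is cut. The old pictures therefore tell me nothing about neural preservation.

I will keep protease out of these tubes. The larvae get 2 hours in formaldehyde at a final 4%, a rinse in PBS with 0.3% Triton X-100, and 20 minutes in PBS with 1% SDS. After rinsing and blocking, I will apply primary and secondary for one night each at 4 °C, washing for over 2 hours between them.

I want to see neuropil ringed by nuclei, head cords with commissures, and paired tail cords. If they are faint, my next move is tyramide amplification. The protease damage has only been described qualitatively, so I could digest a spare aliquot to see its extent myself.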